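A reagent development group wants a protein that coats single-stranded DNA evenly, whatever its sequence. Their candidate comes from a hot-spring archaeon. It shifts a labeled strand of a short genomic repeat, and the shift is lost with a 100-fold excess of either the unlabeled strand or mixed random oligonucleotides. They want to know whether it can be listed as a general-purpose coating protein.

Measure its affinities for both repeat strands, the duplex and matched scrambled DNAs before listing it. The reason follows from how a band forms.

Let probe at concentration L have dissociation constant K. A competitor is present at xL and has constant rK. At free protein concentration p, with both DNAs in excess over protein, the probe complex equals pL/K and the competitor complex equals pxL/(rK). Their ratio is 1 to x/r. With saturating probe, nearly all protein is bound, so the probe's share is

f = 1/(1 + x/r).

Thus abundance and affinity trade off directly. Setting x = 100 and r = 10 gives f = 1/11, so a tenfold preference nearly erases the band. The complementary strand appears nowhere in the equation, so any stronger preference for it goes unseen.

Direct titration gives each DNA its own constant. Using surface plasmon resonance, fit equilibrium response to R = Rmax × P/(Kd + P), with protein concentrations P spanning Kd. Similar apparent constants would support sequence-independent binding, though only across the DNAs examined.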